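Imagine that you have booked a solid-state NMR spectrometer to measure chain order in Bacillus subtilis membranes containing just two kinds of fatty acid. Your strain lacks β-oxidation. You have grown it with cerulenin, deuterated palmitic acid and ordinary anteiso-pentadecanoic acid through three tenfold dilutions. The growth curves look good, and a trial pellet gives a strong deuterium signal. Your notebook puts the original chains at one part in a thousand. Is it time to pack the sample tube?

You don't know yet. The deuterium signal shows that label is present, but unlabeled native chains are invisible in that spectrum. Your one in a thousand comes from D^(-n), the inherited fraction after n dilutions by a factor D. It assumes that synthesis stopped instantly and completely.

Clearing native chains and adapting the cells can take roughly 22 to 35 doublings, or seven to eleven of your tenfold steps. You have allowed ten doublings. Lingering synthesis might explain the delay, but that is untested, and the range rests on thin evidence from heavy-water medium. So let's find your own endpoint.

First, titrate your batch of cerulenin, starting near 50 µg/mL. You want a dose that stops growth unless fatty acids are supplied. Make it fresh and add it just before inoculating.

Second, give each acid at 8 mg/L, carried on 10 g/L fatty-acid-free serum albumin. Grow to an OD600 of 0.8 to 1.0 before each transfer.

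Third, set up a companion flask every time, with inhibitor but no fatty acids. If it grows, your block has failed. If it stays clear, slow synthesis is still possible.

Fourth, and this matters most, make methyl esters from every passage and run GC/MS. Look for chains you never fed, such as the iso-branched ones and anteiso-17:0. Keep passaging until they fall below the level your experiment can tolerate. If they level off above it, go back and test the cerulenin.

Finally, analyze part of the very pellet that goes into the magnet. Cells choose their own ratio of the two acids, and chain order depends on that ratio.

And if you have already recorded a spectrum and kept no material? Then report three passages and say that an unknown amount of native fatty acid may remain. You cannot claim 99.9% replacement.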